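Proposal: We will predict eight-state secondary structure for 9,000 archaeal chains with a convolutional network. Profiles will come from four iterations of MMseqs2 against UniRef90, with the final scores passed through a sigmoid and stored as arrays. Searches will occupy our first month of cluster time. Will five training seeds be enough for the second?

Review: All five seeds will inherit the endpoint of a search that keeps widening. A description pooled from ever less similar examples can fit the group better and the original member worse. Your fourth iteration may include relatives with different local structure, probably blurring each query's signal. The seeds could then agree closely on a needlessly low accuracy.

With PSI-BLAST, stacking the profiles from rounds 1 and 2 can beat round 3 by a point or two, and later rounds can be worse still. Raw log-odds may also slightly outperform a sigmoid. Labs disagree, and for MMseqs2 this is only a suspicion.

Schedule a pilot before the full search. Save every iteration for a subset, and compare each with the stack of the first two, both raw and transformed, on validation chains. Use your five seeds there, bootstrap over chains, and let the results set both the recipe and the replication.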